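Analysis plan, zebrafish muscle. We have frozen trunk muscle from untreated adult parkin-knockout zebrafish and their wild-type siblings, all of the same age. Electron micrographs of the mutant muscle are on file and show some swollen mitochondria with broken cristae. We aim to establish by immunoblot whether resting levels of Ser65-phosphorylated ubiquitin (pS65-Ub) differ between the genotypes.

The customary first move, isolating mitochondria, could erase the difference. In parkin-null flies, crude fractions miss most accumulated pS65-Ub, probably because the damaged organelles carrying it sediment abnormally. We will therefore homogenise muscle directly in cold RIPA buffer with protease and phosphatase inhibitors, clear it only after membranes dissolve, and normalise blots to total protein. Whether fish suffer the same loss is uncertain. Before adopting enrichment, we will blot every pellet and supernatant beside total lysate for both genotypes, and require that the mitochondrial fraction preserve the lysate's difference.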